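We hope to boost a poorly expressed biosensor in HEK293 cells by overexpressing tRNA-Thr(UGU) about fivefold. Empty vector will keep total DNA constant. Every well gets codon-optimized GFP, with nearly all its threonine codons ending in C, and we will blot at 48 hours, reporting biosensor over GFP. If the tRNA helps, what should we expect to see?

Unequal DNA loads would be the usual concern, but your empty vector covers that. I would look instead at the denominator, which is made by the machinery you are altering. When a treatment lifts the reference, division hides some or all of a real gain. Yeast researchers meet this when mapping proteins on DNA: a mutation can increase cutting by their free-enzyme control, so retained binding looks lost.

Here GFP is the inflated control, so expect an understated benefit. If the biosensor rose fourfold and GFP doubled, you would see only twofold.

In HEK293 cells, this scarce tRNA raises optimized GFP despite the near absence of its matching codon, so decoding rules cannot certify a neutral control. Normalize both bands separately to total protein, and express each relative to wells without added tRNA. Average independent transfections, since loading does not correct for delivery, and report GFP as a second outcome.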